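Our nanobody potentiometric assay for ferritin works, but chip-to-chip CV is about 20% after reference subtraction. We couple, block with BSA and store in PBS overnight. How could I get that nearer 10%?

I would tackle coupling first, since variable nanobody loading is the likeliest cause. Clean chips together, make any activation reagents immediately before use, time each chip identically, and apply excess nanobody (about 100 µg/mL) in a humid box.

Next, equilibrate stored chips in measurement buffer until drift is below 0.1 mV/min. BSA can desorb overnight, so try reblocking for 15 minutes beforehand.

To locate the scatter, compare active and reference responses separately on six chips. Scatter proportional to signal suggests loading, while a constant spread in millivolts suggests drift. If subtraction worsens it, use an irrelevant nanobody as the reference. Even BSA-blocked nanobody references can shift after protein contact, adding error on subtraction. If yours moves with ferritin but not buffer, storing whole chips overnight at 4 °C in 10 nM lysozyme in 1× PBS may help. Recheck both responses, since positively charged lysozyme could bind acidic ferritin.

If you remain above 10%, finish each run with saturating ferritin and divide the sample response by that maximum, which cancels much of the variation in binding capacity.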